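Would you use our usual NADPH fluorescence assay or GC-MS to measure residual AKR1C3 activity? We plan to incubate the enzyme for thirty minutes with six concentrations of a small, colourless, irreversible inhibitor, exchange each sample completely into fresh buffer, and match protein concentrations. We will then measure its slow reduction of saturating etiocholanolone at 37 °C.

An inhibitor series read optically raises the question of whether the compound changes the signal as well as the enzyme. If it does, altered brightness passes for altered activity. Indomethacin dims NADPH in this reaction, and blanks can fall faster than inhibited samples. The resulting negative rates survive recalibration, so one has to stop the reactions and measure product by GC-MS.

That requires inhibitor in the solution being read, however, and your buffer exchange removes it. Only the permanent, colourless modification of the enzyme carries over, so NADPH meets the same buffer at every dose.

Use fluorescence. Record initial slopes, subtract your ordinary enzyme-free blank, and express each rate as a percentage of the rate for mock-treated enzyme.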